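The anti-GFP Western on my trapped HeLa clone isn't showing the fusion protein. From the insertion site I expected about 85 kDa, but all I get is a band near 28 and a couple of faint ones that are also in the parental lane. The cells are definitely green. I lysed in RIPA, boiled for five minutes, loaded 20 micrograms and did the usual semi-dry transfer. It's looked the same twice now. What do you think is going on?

That band is probably free GFP (27 kDa), which would explain the green cells. In order, I'd suspect:

- GFP is translated alone, through unexpected splicing or its own start codon. Sequence a host exon-to-GFP RT-PCR product to check the frame, using 5′ RACE if nothing amplifies. Keep the reverse primers inside the GFP coding sequence, since splicing to a cryptic acceptor could remove any linker before it. If the frame is wrong, choose another clone.
- The fusion is cleaved. Lyse directly in hot SDS buffer, which should rescue it if cleavage happens during extraction.
- The fusion is also present but missed. Try wet transfer and, for a membrane protein, 37°C for 30 minutes instead of boiling.

Check the vector map first, because with an IRES or 2A before GFP, this is the expected result. Otherwise, run the RT-PCR and fresh lysates together.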